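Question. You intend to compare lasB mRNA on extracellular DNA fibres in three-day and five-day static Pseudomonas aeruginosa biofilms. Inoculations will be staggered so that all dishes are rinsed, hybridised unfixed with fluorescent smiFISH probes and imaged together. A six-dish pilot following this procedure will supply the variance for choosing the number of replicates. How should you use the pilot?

Model answer. Day-to-day staining variation is no concern, because all dishes are processed together. The measurement, though, depends on reaching a molecule bound into a larger structure, and obstructed sites go uncounted. An antibody can similarly miss the enzyme ADAM10 on dying cells, probably because its site lies against the membrane.

Here fibre DNA keeps probes off the transcript. Both ages would read near background, so the pilot would estimate the variance of noise, and no number of replicates would rescue the comparison.

Spend the pilot on finding a partial digestion instead. Before hybridisation, apply 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Usually 0.05–0.1 mg/mL reveals the RNA without erasing the fibres. Pick the mildest treatment that clearly labels continuous fibres, then estimate variance from independent cultures of both ages, all digested with that dose and enzyme batch.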